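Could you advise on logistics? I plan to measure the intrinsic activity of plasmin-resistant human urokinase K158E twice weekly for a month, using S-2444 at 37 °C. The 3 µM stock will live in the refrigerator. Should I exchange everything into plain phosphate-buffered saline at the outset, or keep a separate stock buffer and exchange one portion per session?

Your first option leaves the protein unguarded for weeks, and refrigeration often allows slow, irreversible changes to build up. The fusion protein on respiratory syncytial virus, for instance, largely loses its original shape within days in the cold.

In your tube the change is a cut. K158E resists plasmin but can still be opened after residue 158, apparently by urokinase itself. Rates would creep upward, and you would credit the precursor with its product's activity.

Take the second route, with 10 mM benzamidine in the stock buffer. Run each portion through size exclusion just before use, since residual inhibitor depresses rates, and assay immediately. Protection for a full month isn't established, so replace the batch if rates rise above the fresh value.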